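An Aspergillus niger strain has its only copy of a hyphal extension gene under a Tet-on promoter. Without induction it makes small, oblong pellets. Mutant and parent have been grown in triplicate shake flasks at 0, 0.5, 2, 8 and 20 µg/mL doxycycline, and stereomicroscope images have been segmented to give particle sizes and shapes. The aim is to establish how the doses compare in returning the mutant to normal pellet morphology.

Judge the doses on diameter, aspect ratio and pelleted percentage individually, and view the pellet edges before counting lower solidity against any dose. The reason follows from geometry.

Take a pellet whose convex hull is roughly an ellipse, with maximum diameter D and aspect ratio AR. The hull's area is πD²/(4AR). Solidity S is the filled fraction of that hull, so pellet area is A ≈ SπD²/(4AR). Substitute this into the customary morphology number:

MN = 2√A × S / (√π × D × AR) ≈ (S/AR)^1.5

Diameter has vanished, and only a ratio survives.

Now consider growth. Uniformly short hyphae fill the hull well. Patches of restored hyphae stretch it across empty space, lowering S just as rounding lowers AR. A hypothetical pellet going from S = 0.91 and AR = 1.40 to S = 0.78 and AR = 1.20 scores 0.52 both times. MN misses the recovery, solidity calls it harm, and any distance incorporating solidity carries that bias.

The procedure follows:

1. Since the ratio hides its parts, plot D, A, AR, S and MN individually against dose, showing flask means for both strains.
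2. Since these omit dispersed growth, calculate pelleted percentage as 100 × pellet area / total fungal area. Choose debris, mycelium and pellet cutoffs from outlined images, excluding mats.
3. Subtract the same-dose parent values and compare successive doses, deriving intervals from variation between flasks.
4. Where trends conflict, use microscopy to separate vigorous outgrowth from injury or mistraced boundaries.
5. Order doses by their gaps in D, AR and pelleted percentage. A is largely redundant, and S qualifies only if it visibly tracks rescue. State ties, conflicts and unrescued features.
6. Test that order against the length, and length per branch, of young hyphae on agar.

The algebra is general, but patchy regrowth has only visual support from a single gene, so step 4 matters. If the components do not offset one another, MN still summarises shape usefully.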